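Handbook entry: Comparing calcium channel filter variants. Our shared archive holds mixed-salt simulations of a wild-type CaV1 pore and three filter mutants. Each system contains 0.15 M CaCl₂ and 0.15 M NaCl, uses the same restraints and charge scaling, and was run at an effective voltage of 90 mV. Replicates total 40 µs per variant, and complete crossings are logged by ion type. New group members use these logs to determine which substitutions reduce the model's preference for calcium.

1. Read the effective voltage in the run record. Selectivity based on calcium block can collapse in simulations near 200 mV, so strongly driven or unmatched runs can misrank variants. These were all run at 90 mV, which is both matched and suitably low. Proceed with the ordinary comparison of the existing logs.

2. Discard equilibration and sum each ion's crossings over the replicates of each variant. Pooling counts avoids undefined ratios from individual runs in which no sodium crossed.

3. Divide calcium crossings by sodium crossings. The bath concentrations are equal, so this gives the crossing preference directly.

4. Calculate an exact 95% binomial interval for the calcium fraction p, and convert each limit with p/(1 − p). Rare sodium events usually dominate the uncertainty. If none occurred, give only a lower bound.

5. Compare each mutant's counts with the wild type's using Fisher's exact test, allowing for the three comparisons, and confirm that no single replicate drives the difference. Report a clear decrease as reduced selectivity of that mutant model at 90 mV, since the variants were simulated under the same conditions.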